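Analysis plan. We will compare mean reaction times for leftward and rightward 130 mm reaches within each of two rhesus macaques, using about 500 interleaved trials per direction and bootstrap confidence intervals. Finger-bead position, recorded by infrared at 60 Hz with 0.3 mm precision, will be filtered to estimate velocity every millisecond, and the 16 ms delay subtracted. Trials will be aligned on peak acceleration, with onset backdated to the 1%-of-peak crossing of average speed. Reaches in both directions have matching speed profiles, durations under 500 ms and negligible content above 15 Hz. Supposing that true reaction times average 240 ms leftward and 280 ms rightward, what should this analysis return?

Samples arrive about 17 ms apart, which raises the question of whether onset can be located finely enough. Sampling at 60 Hz captures frequencies up to 30 Hz, and these reaches contain almost nothing above 15 Hz, so interpolation can recover the trajectory between samples. Even a timing error spread across a whole frame would have a standard deviation of only about 5 ms, falling to roughly 0.2 ms in a mean of 500 trials. That is negligible against 40 ms.

The low threshold deserves a separate check. A 130 mm reach lasting under 500 ms peaks at roughly 500 mm/s or more, so 1% is around 5 mm/s, below the likely velocity noise of a single trial. However, trials are aligned on a much larger feature, peak acceleration, and the threshold is applied to their average. Averaging signed velocity along the reach reduces the noise to roughly 1 mm/s or less, whereas averaging unsigned speed leaves a baseline that should be subtracted.

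Filtering can also smear onset earlier, while a 1% crossing falls slightly after the first motion. These effects could shift absolute reaction times by roughly 10 ms. To distort the comparison, though, they would have to differ between directions. With matching speed profiles and identical processing, they cancel, as does any error in the 16 ms delay correction.

The analysis should therefore return means near 240 ms leftward and 280 ms rightward, possibly with a small shared offset, and a rightward-minus-leftward difference of about 40 ms in each monkey. Assuming a trial-to-trial standard deviation of roughly 40 to 60 ms, the 95% bootstrap interval on that difference should extend about 5 to 7 ms either side, clearly excluding zero.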